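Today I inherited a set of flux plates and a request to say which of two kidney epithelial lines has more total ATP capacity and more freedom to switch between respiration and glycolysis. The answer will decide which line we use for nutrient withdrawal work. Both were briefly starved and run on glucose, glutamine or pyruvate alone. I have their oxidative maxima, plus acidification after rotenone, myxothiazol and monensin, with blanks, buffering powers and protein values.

Most people would convert the acidification to ATP, add the oxidative maximum and compare scores. That would count as glycolysis a floor that can persist in sugar-free cells after these drugs. Although modest beside the glucose signal, it can supply something like a quarter of a sugar-free total and suggest switching ability that may not exist. That size is uncertain, so I need each line's own floor.

First I will check that treatment and timing matched across fuels. Then I will subtract blanks, divide by each medium's buffering power and by protein, and count one ATP per proton. Respiratory acid is already zero. This gives G on glucose and an apparent capacity B on each other fuel.

With O as the relevant oxidative maximum, I will compare O + G against O + G − B for glucose, and O + B against O for sugar-free wells, within each experiment. I will recompute flexibility from both sets of inputs.

Subtraction is not a validated correction, so I will recommend a line only if it leads both ways. If the ranking flips, I will request matched lactate and acid measurements in glucose and glutamine wells.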